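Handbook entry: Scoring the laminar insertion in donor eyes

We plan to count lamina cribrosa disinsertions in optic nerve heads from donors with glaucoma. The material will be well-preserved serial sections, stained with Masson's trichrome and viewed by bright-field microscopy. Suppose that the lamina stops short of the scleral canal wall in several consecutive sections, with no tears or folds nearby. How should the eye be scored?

1. Check how the image was formed. Conventional optical coherence tomography (OCT) can show a false dark band beside the lamina in glaucoma, so OCT gaps remain suspected until they survive polarization-independent imaging. Bright-field microscopy involves no polarization-dependent OCT detection, so that requirement doesn't apply to these slides.
2. Follow the insertion through neighboring sections as usual, because continuity helps distinguish a real separation from cutting damage.
3. Record the position and extent of the separation so that another reader can find it, and score the eye as having a disinsertion.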